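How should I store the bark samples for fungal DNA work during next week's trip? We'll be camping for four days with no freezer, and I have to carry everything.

Dry them in silica gel as you collect, which is light and preserves DNA well without refrigeration.

- Cut chips about 1 cm across and 2 to 3 mm thick. Clean the blade between samples with 10% household bleach, then rinse and dry it.
- Put each sample in a pencil-labelled paper envelope inside its own zip bag, with at least ten times its weight of indicating silica, usually 20 g.
- Keep bags shaded, check nightly and replace spent gel. Carry a third extra, plus one blank packet as a contamination control.
- At home, freeze them sealed at −20 °C.

For very wet bark, small screw-cap tubes of 95% ethanol work well. If you also want cultures, keep separate pieces cool in paper, without silica or ethanol.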